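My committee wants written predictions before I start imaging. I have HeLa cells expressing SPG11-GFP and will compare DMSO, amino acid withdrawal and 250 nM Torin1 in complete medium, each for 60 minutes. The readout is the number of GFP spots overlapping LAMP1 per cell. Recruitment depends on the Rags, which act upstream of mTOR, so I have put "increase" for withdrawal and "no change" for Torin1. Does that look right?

Change the Torin1 entry to "decrease below DMSO". Pathway order misses the physical location of mTORC1. Amino acid withdrawal clears it from lysosomes, and AP-5/SPG11/SPG15 accumulates. Torin1 leaves the inactive kinase parked there, and the complex loses even its basal localisation within the hour. Tell your committee that exclusion by mTORC1 is a possible explanation, and promise no fold change, because the imaging evidence is qualitative. Add an mTOR stain to all three conditions. It should be diffuse after withdrawal and punctate after Torin1, with SPG11 doing the reverse.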